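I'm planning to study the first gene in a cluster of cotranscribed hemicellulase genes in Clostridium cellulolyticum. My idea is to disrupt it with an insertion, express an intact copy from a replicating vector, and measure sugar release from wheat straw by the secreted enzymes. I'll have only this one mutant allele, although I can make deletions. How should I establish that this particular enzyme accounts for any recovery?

Find out which proteins your complemented strain actually makes. Your insertion may switch off the later hemicellulases, and you can't assume they will stay off. At this species' cipC locus, complementing an insertion with cipC alone restores downstream Cel48F. Nobody has established why, and your cluster needs its own check.

Save cells and supernatant from the cultures used for the straw assay. Run equal loads of parent, mutant, empty-vector and complemented samples, and probe for the downstream enzymes. The complemented lane matters most. A vector control missing all these enzymes cannot separate their contributions, and repeating the transformation won't protect you, because the effect can occur in every clone.

If activity recovers and blots able to detect traces find the relevant downstream enzymes only in the parent, credit your gene.

If they come back, you need other evidence. An equally polar allele with your enzyme still functional would help. Since you lack one, try deleting the downstream genes from the mutant and complementing again. Failure would leave open that both are needed. If rescue persists, conclude that your enzyme works without them.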